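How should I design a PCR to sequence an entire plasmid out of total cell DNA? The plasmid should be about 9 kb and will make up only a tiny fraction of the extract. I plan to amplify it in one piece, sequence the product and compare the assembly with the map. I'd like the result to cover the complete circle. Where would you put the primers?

**Best answer:** Point them toward each other, at non-overlapping unique sites with their 5′ ends about 130 bp apart. With PrimeSTAR GXL on a circle of your size, you get the expected small fragment and also a long product containing the whole plasmid plus that 130 bp again.

The customary outward pair skips whatever lies between its primers and replaces both binding sites with oligo sequence. The long inward product goes all the way round and overlaps itself, so nothing is skipped. Scarcity is no obstacle, because less than a picogram of plasmid is enough, even mixed with cell DNA.

Each primer site also appears internally, but it isn't established that those copies retain variants that mismatch a primer. Try trimming primer sequence from read ends, and verify any important call there independently.

Begin by running inward and outward pairs in parallel on serial dilutions of your extract. If the inward pair gives a band near 9 kb, cut it from a 0.7% agarose gel, sequence it, assemble de novo and merge the contigs into a circle.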